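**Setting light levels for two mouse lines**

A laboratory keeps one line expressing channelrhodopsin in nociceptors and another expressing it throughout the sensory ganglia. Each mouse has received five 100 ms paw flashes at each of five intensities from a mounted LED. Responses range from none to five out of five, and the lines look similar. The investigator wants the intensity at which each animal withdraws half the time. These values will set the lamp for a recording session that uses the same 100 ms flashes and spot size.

Fit each mouse's withdrawal probability against intensity and read off the 50% point. With the logistic model ln[p/(1 − p)] = a + bI, the threshold is I₅₀ = −a/b. Confirm that it lies within the tested range. If responses jump directly from none to all, add intermediate intensities before fitting.

Similar pulse responses deserve caution when they are used to claim that two sensory populations drive behavior alike. Abrupt light synchronizes afferents and can mask differences that emerge as light rises slowly. Such a claim calls for ramps as well as pulses, with comparisons of typical latency and of variability within each animal.

Here, the values will be used with the very flash that produced them. Nothing is being generalized to another time course, and a ramp would calibrate a stimulus that the session never delivers. The ordinary pulse series is therefore sufficient.

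Set the lamp to each animal's fitted value, preserve the mounting distance, and report thresholds in mW/mm² together with pulse duration and spot diameter.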